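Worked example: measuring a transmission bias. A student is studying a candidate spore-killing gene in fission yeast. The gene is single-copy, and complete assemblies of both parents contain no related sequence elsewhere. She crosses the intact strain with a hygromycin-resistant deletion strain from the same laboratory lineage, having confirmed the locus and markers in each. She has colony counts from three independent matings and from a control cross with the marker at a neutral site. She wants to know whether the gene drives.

Calculate transmission directly from the counts. For each mating, T is the number of hygromycin-sensitive colonies divided by the total scored. Attach a binomial confidence interval, check that the matings agree, and confirm that the control marker segregates near 50%. A reproducible excess of the intact allele, together with reduced spore viability, supports drive. If the bias comes from killing, the fraction of deletion spores killed is k = 2 − 1/T.

More preparation would be needed for a member of the wtf family. There, gene conversion during an ordinary cross can copy driver sequence into a paralog and create an antidote, so the closest paralogs must be sequenced in both parents before the counts are trusted. This gene has no relatives in either genome, so there is no paralog to convert and nothing to screen. The locus and marker checks already made are appropriate, and the student should proceed.

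As with any cross, her estimate describes the genetic background tested. She can report it on that basis without further sequencing.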